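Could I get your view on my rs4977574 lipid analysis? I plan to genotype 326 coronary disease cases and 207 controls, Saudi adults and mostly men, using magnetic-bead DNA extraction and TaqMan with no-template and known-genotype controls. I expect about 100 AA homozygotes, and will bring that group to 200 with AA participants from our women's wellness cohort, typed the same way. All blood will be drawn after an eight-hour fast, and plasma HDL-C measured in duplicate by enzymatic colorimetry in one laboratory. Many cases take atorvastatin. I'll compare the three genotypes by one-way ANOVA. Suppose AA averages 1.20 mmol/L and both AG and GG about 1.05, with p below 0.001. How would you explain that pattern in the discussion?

ANOVA compares group means, so it credits genotype with anything else that differs between the groups. Statins shift HDL-C only a few percent, but what about sex? Half your AA group would come from a women's wellness cohort, while AG and GG remain mostly men. Women typically run roughly 0.2 to 0.3 mmol/L higher, and these women are probably healthier too. If your original AA participants average 1.05 and the added women 1.35, you get exactly 1.20 with no genotype effect. So I wouldn't offer a biological explanation, since recruitment could produce the whole pattern. Reanalyse the original 533, adjusting for sex, age, BMI, case status and statins, or recruit all three genotypes from the women's cohort.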